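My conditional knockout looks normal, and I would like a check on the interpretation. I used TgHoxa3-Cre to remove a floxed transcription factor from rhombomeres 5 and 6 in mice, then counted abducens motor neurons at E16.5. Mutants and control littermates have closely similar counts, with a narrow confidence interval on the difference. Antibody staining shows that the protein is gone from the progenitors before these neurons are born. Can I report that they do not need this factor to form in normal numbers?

Dismissing this result as a failure of driver coverage would be a mistake, and it would cost you months of needless breeding. That objection applies to neurons that might originate in caudal r6. TgHoxa3-Cre does not recombine there, so such cells can look unaffected simply because they still have the gene. For a caudal medullary population of uncertain origin, I would ask for MafB-Cre, which takes in the whole of r6.

You are counting abducens motor neurons, which in the mouse are established r5 derivatives. They arise inside the territory your driver covers, and your staining confirms that the protein disappeared in time. Extending the deletion through caudal r6 would add nothing to this test.

Analyze the experiment as usual. Treat each embryo as one replicate, compare counts made over the same anatomical extent, and present the difference with its confidence interval beside the protein staining. You can report that this lineage does not require the factor to produce normal neuron numbers at E16.5. Axon targeting and function would need their own measurements.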